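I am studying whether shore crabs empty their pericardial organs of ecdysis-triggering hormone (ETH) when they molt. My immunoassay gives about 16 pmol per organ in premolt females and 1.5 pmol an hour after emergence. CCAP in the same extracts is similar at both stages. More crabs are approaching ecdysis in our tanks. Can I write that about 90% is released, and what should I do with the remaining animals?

Hold back that percentage. ETH is concentrated on the anterior and posterior bars beside the branchiocardiac veins, with almost none in the ventral trunks. Near the molt the organs are extremely delicate and hard to see, and incomplete recovery alone can produce an apparent loss of around 95%. CCAP occurs throughout, so its stability does not show that you collected the bars.

Use the remaining crabs as follows, giving most care to the second step.

1. Double immunolabel whole mounts for ETH and CCAP to learn which regions you must recover. A reference controls for dissection only if it shares ETH's distribution.

2. Score both bars in every organ before extraction. Discard incomplete organs on anatomical grounds, never because a reading is low. Report the number excluded at each stage, and specify that amounts are per organ.

3. At one stage, compare whole organs with organs whose bars you have cut off. If trimming gives a gap like yours, the original extracts cannot demonstrate depletion.

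4. Assay verified whole organs taken immediately before and after ecdysis, and only then calculate 1 − (after/before). Stain a separate set to see whether terminals are present but empty.

5. Sample hemolymph at finely divided stages. Expect ETH to climb during active ecdysis, reach roughly 2 nM just before emergence finishes, and return to baseline within two hours. Check co-elution with synthetic ETH by HPLC, because nonspecific material inflates titers.

6. Multiply concentration by hemolymph volume, using 1 nM = 1 pmol/ml. A crab with 10 ml at 2 nM has 20 pmol circulating. This tests whether stores could supply the peak, but ignores clearance and gives no fraction released.

Unless you can verify the earlier dissections, report their contents as amounts recovered and acknowledge possible stage-dependent tissue loss. Whether ETH stores really fall at ecdysis is still unsettled.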